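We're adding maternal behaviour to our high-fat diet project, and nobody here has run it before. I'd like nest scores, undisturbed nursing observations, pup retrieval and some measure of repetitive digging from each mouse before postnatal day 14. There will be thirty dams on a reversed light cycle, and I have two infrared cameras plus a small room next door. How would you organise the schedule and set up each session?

I'd stagger matings into three diet-balanced cohorts of ten, counting birth as day 0.

1. On days 2 to 6, observe undisturbed home cages for an hour, twice in darkness and once in light, noting nursing, licking and nest absence every three minutes.
2. Score nests from 1 to 5 on day 3, having provided equal, weighed material before birth.
3. On day 4, after observations, briefly remove the dam, place three pups opposite the nest and film retrieval for ten minutes.
4. On day 8, film each dam alone next door for 30 minutes with 5 cm bedding and 20 marbles, scoring digging time. Keep pups warm in their nest and out of earshot, as dams with their litters may bury almost nothing. Hold separation time constant and report this as digging during separation.

Use dim red light, avoid cage changes before tests and practise on spare litters. Score videos blind.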